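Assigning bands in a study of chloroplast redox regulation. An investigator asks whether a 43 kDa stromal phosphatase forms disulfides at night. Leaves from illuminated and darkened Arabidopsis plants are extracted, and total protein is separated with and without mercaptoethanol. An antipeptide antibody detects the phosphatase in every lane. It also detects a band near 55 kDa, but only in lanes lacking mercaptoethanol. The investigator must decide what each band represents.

Begin by running extract from a phosphatase knockout beside wild type under nonreducing conditions. If the 55 kDa band persists, it is off-target. The leading suspect is RbcL, the abundant large subunit of Rubisco, whose nonspecific signal can increase when reductant is absent. Such background mimics a disulfide-linked complex, and validating the antibody on reduced samples will not reveal it.

For this comparison, trap thiols by acid extraction and alkylation, then divide each extract into reduced and unreduced portions. Trapping preserves the state present in the leaf, but does not identify a band.

After transfer, stain for total protein and superimpose the antibody image. Regard a signal with the position and shape of RbcL as background until shown otherwise. Where no knockout exists, test unreduced samples with an unrelated antibody, preimmune serum and secondary antibody alone, or remove Rubisco from the extract.

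Next, examine the monomer. An intense upper band with an undiminished monomer favors background, although detection efficiency can differ between forms. Seek partners only after establishing that the band contains the phosphatase. Agreement with the mass of phosphatase plus thioredoxin is insufficient.

Genuine oxidation may appear elsewhere. An internal disulfide usually produces a slightly faster monomer, giving a doublet that collapses on reduction. Test whether darkness or infiltrated peroxide (about 50 mM for one hour) favors the faster form, and whether 5–10 mM DTT favors the slower one. A variant lacking the cysteines should not shift. Inspect the uncropped blot at high sensitivity for other linked species, and use reducing gels to measure abundance.

Pending controls, report the 55 kDa band as possible nonspecific RbcL signal, without excluding disulfides in the phosphatase. Support for this effect is narrow, and its size and mechanism remain undetermined. Antibodies may differ, and a true complex could share RbcL's position, which is why the unreduced knockout lane matters most.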